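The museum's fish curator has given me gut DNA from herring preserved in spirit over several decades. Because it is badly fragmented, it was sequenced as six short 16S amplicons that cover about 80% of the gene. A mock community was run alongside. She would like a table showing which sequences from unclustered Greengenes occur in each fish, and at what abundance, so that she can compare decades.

Before promising one accession per row, I need to know what these reads can separate. Covering so much of the gene sounds sufficient, but the database holds many almost identical sequences. If just one differs from my target solely in the gaps, no sequencing depth will tell them apart. I should expect roughly 60% of entries to remain tied, compared with roughly 80% for V4 alone. That guide comes from one panel and describes the database overall, so herring bacteria need their own check.

First, I will settle the reference. I will collapse exact duplicates, expand sequences with at most three ambiguous bases, and drop the rest of the ambiguous ones.

Second, I will predict every entry's six products by in silico PCR, tolerating about two mismatches in each primer. Only positions our reads reach will be retained, with primers excluded.

Third, I will pool entries whose products are all the same, recording a missing product as a state of its own. The share of entries that amplify and have no partner is our uniqueness rate. Recalculating it region by region will show what each amplicon contributes.

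Fourth, I will allocate the real reads by primer and estimate a single abundance vector per fish by maximum likelihood across all six regions. Each tied set gets one row listing its members. Otherwise, an arbitrary switch between equivalent accessions could look like change between decades.

Finally, I will measure precision and recall in the mock community. For each organism, I will normalise its candidates' frequencies to q and compute exp(−Σ q ln q), the effective number of candidates. This can fall enormously compared with one region and still sit well above one.

I will tell the curator that these limits concern exact sequences. Many tied groups will still support a genus or even a species name.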